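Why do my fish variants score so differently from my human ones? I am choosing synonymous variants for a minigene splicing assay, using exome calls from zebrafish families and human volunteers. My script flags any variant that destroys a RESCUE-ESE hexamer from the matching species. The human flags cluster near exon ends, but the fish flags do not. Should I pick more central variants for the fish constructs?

These flags arise from matches to predicted motifs, so they inherit any prediction bias. Most zebrafish hexamers are C-rich, A-poor and skewed towards amino acids that fish exon ends avoid, although those ends look mammalian.

Before choosing variants, compare each list's bases with verified enhancers, which are often A-rich. Then regress each amino acid's frequency on distance from the junction, and rank-correlate the slopes with its codons' overrepresentation in the list. Expect a negative correlation. If the fish list fails, flag again with human and shared hexamers, provided they pass on your fish exons.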